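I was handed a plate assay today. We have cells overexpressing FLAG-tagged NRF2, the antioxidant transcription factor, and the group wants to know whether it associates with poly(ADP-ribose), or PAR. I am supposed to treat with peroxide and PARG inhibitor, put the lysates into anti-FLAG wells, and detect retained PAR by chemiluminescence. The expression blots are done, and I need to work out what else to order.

My signal depends on polymer made by the very cells I am filling with NRF2. If they neutralize peroxide faster, they may make little PAR, and the wells will be dark whether or not NRF2 associates with it. The inhibitor cannot save polymer that never existed. Excess CHD6 is known to suppress PAR, but I need to measure this for our construct.

First, then, I will compare total PAR in fusion and tag-only cells after an hour with 5 µM PARG inhibitor, with or without 1 mM peroxide. If induction holds, the plate assay can proceed.

Otherwise I need biotin-PAR and streptavidin-agarose. I will load the beads, quench with biotin, and rotate 5 µL with 2 mg of untreated extract for two hours at 4°C, keeping PARP and PARG inhibited. After washing, I will blot inputs and eluates for FLAG. Biotin-only beads and tag-only extract should be blank, and tagged CHD4 must come down before I trust a negative. Even a clean positive could be bridged by another protein, so I will report it as association.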